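A yeast mutant bursts when warmed unless sorbitol supports it. It also succumbs to a wall-targeting drug and signals wall stress constantly. That sounds like three proofs of a weak wall, but trapped glycerol can produce them all, probably by raising pressure against a wall that is actually reinforced.

In neurons, two inhibitors can both indicate that a calcium rise comes entirely from internal stores. Read only in cell bodies, both can miss calcium entering from outside, probably along the branches. In each case, one overlooked possibility undermines several tests together.

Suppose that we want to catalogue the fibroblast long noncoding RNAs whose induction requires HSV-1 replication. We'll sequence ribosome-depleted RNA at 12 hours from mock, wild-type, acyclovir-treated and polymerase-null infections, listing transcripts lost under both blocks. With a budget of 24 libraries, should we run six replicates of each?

Before counting replicates, notice that both filters remove the same activity, so repetition will preserve any bias they share. Both also reduce viral RNA. Like glycerol, that offers one alternative explanation for everything, and like imaging only cell bodies, our design never looks where the explanations diverge. The catalogue could therefore be too long. It would wrongly admit a response like tRNA induction, possibly because that depends on the amount of viral expression.

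Run four replicates of six conditions, adding a drug-only control and an existing ICP4 mutant, which transcribes abundantly without replicating. Verify its block by genome qPCR, and compare spike-in-normalized viral RNA throughout. Strike off any transcript that it induces, and mark the rest as plausible candidates only.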